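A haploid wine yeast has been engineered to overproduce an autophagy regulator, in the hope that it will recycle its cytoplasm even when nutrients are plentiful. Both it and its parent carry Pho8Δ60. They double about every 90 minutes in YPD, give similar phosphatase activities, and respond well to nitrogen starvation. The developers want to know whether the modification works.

Autophagy supplies active enzyme at rate F, while growth dilutes it at rate ln 2/T, where T is doubling time. Signal therefore settles at FT/ln 2, here only two hours' supply, which background can hide. Starved controls escape this dilution.

Before rejecting the strain, arrest both yeasts with 200 mM hydroxyurea, which should spare TORC1. Measure activity per unit protein at zero, four and eight hours. A rise confined to the engineered strain indicates induction. Evidence is limited to one laboratory allele, so verify that growth slows and Sch9 stays phosphorylated.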